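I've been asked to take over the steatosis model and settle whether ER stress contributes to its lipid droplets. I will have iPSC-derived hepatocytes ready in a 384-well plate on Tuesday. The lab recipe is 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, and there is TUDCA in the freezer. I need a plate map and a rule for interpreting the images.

My first instinct is to add TUDCA to the lab recipe, but that could give me a misleading no. In a hepatocyte line of this kind, TUDCA cuts lipid at 0–50 µM palmitate, does less at 100 µM and does nothing at 200 µM. The cells stay alive, so nuclear counts wouldn't warn me.

Could I just subtract the fatty acid background? That won't be enough. It makes up only about half of the high-load signal, leaving plenty for TUDCA to act on. Perhaps the combined stress is too much for the chaperone, or perhaps TUDCA slightly slows fatty acid uptake and abundant palmitate overrides that. Neither idea has been tested, and both send me to a lower load.

1. I'll build the experiment on 0 and 50 µM palmitate. I should expect only a third to a half of the usual signal.
2. Both cocktails get 1 µM thapsigargin and 25 µM oleate. The oleate stays because thapsigargin makes few droplets on its own.
3. I'll put in 500 µM TUDCA or vehicle ahead of each cocktail.
4. Each load gets companion wells with just its fatty acids. Cocktail minus companion gives me the lipid that thapsigargin adds.
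5. I'll reserve wells for carrier and for thapsigargin alone, and bring everything to the same albumin concentration.
6. At 18 hours, I'll count nuclei and calculate lipid per cell.

If TUDCA fails even here, I'll check that thapsigargin really added lipid and that TUDCA lowers CHOP mRNA at 4 hours before I interpret anything.

If it succeeds, I'll know that TUDCA lowers lipid, which is still short of what I was asked. I'll order reagents for an ER stress pathway knockdown now, and report a contribution from ER stress only if the knockdown brings down both the droplets and the stress markers.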